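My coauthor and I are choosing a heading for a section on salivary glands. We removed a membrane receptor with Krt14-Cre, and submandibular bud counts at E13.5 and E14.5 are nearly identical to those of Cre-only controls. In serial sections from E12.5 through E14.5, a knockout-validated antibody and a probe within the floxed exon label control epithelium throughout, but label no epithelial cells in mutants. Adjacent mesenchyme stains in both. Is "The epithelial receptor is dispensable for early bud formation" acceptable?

That heading is fine for bud counts through E14.5. You would restrict it to "no defect detected in this genotype" if loss were partial or untested, because cells that escape a standard early Cre can conceal a phenotype that a later driver brings out. Your sections already show RNA and protein missing throughout the epithelium during branching, so a second driver would add little. Reports on how often escape matters are mixed, so anyone borrowing this cross for another allele should repeat the staining. Go ahead, and put those images beside the counts.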